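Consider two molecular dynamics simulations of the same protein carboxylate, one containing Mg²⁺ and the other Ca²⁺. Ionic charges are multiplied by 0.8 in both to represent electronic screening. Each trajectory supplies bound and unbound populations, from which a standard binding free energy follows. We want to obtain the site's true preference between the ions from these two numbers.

Write each computed energy as ΔG°calc = ΔG°true + e(f), where e is that ion's error at charge factor f. Subtracting calcium from magnesium gives

ΔΔG°calc = ΔΔG°true + eMg(fMg) − eCa(fCa).

Cancellation requires equal errors. At 0.8, however, eMg is small while eCa can reach roughly +3 kJ/mol, falsely favoring magnesium.

Acetate's measured affinities let us estimate each error independently. Therefore, tune each factor against acetate, scaling ion and partner together from fMg = 0.80 and fCa = 0.85, and then recompute the protein. Transfer to proteins is unvalidated, so accept only preferences clearly exceeding acetate's.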